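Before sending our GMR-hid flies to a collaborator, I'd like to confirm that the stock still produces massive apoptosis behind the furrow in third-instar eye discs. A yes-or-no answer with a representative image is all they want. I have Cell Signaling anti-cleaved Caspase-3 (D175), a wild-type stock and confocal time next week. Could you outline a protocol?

The natural first move is a Caspase-3 stain beside wild-type discs, and that will do this job well.

This antibody becomes a concern when you need to measure the ordinary death in normal discs, which it can miss. For that purpose you would check cleaved Dcp-1 in your own controls, since it can show a band anterior to the furrow, although the comparison is informal and experience differs from lab to lab. You only need to see massive death driven by hid, and Caspase-3 detects strong induced death clearly.

1. Collect wandering third-instar larvae from both stocks, raised under the same conditions. Dissect several of each in PBS so that a torn disc won't decide the answer.

2. Fix in 4% formaldehyde for about 20 minutes at room temperature. Wash in PBS with 0.3% Triton X-100, then block in the same buffer with 5% normal serum.

3. Incubate overnight at 4 °C with your antibody at 1:500. Use one antibody mix for both genotypes so that their staining is comparable.

4. Wash, then add a fluorescent anti-rabbit secondary for about two hours at room temperature. Include DAPI and fluorescent phalloidin to help locate the furrow. Wash again and mount.

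5. Set the confocal on a GMR-hid disc, avoiding saturation, and use those settings throughout. Image the whole depth of the epithelium, because dying cells often lie basally.

6. Make maximum projections and compare the region posterior to the furrow, using the same display range for both stocks.

If the GMR-hid discs show heavy posterior labeling well above wild type, conclude that the stock still induces apoptosis, and send the flies with the paired images.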